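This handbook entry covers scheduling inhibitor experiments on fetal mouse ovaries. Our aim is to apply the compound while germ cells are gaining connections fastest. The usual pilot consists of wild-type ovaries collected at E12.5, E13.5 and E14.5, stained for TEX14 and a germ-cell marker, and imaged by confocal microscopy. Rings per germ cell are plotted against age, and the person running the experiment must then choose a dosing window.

Choose the window from RacGAP bridge counts, and keep TEX14 as a separate measure of maturation.

1. Repeat the pilot with RacGAP added. TEX14 reaches roughly half of bridges by E12.5 and most by E14.5, so its curve can climb steeply while connectivity stays level.
2. Take optical sections at most 0.5 µm apart, because bridges are only about 1 µm across.
3. Turn off the TEX14 channel and count RacGAP rings or bars linking two germ cells (B). Check each in three dimensions, since midbodies and remnants also stain. Never require both markers, as that discards the young bridges again.
4. Count germ cells in the same volume (N), so that tissue growth does not inflate the result.
5. Restore TEX14 and count partly or fully labeled bridges (T). Do this at every age, because the expected fractions are only approximate.
6. Plot B/N and T/B for each ovary. Schedule dosing around a rise in B/N. If only T/B rises, you have found a maturation window, and the pilot gives no evidence that cells gain connections then.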